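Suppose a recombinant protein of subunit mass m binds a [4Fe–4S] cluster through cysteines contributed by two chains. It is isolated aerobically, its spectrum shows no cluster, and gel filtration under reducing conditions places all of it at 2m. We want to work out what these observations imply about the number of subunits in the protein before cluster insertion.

A mass of 2m can arise from a cluster, a disulfide, a protein interface or an adventitious metal shared by the cysteines. The spectrum eliminates the first and the reductant eliminates the second. Because ions such as zinc are colorless, the last two predict identical data, although they imply apo masses of 2m and m respectively.

We therefore need conditions under which their predictions diverge. A metal bridge requires metal, so exhaustive chelation (100 mM dipicolinic acid, 25 mM MOPS, pH 7.0, overnight, room temperature) should yield m while an equally concentrated control stays at 2m. It also requires ligands, so a folded mutant bearing alanines at those positions should yield m without treatment. An independent interface predicts 2m in both cases.

If the cluster drives pairing, supplying it anaerobically after chelator removal must convert some wild-type monomer to colored dimer while leaving the mutant at m. Only when all three predictions hold do we assign an apo monomer.

This argument infers the metal, and experimental precedent is sparse. Elemental analysis of treated and untreated samples tests it directly.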